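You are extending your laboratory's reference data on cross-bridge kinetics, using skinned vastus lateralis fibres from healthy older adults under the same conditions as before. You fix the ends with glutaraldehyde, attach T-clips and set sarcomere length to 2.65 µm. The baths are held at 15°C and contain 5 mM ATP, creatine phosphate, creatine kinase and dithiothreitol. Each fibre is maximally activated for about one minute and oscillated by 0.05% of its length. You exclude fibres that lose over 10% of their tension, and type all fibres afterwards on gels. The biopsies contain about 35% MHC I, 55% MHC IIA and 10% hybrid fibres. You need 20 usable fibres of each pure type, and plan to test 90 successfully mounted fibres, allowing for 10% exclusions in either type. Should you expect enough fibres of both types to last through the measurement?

Ninety mounted fibres should give me about 31 or 32 of MHC I and about 50 of MHC IIA, with the hybrids set aside. After 10% exclusions, that is roughly 28 and 45. Since I only learn the types afterwards, chance in the draw matters, mainly for the slow fibres. Their usable count has a standard deviation of about 4.4, which puts the risk of falling below 20 near 2%, or somewhat higher if the donors differ greatly in composition.

Is it fair to allow the same loss for both types? Fast fibres consume ATP more quickly and can deteriorate more during maximal activation, and tissue from older donors may be less robust. However, one minute at 15°C is a modest demand. The 5 mM ATP and regenerating system guard against depletion and ADP accumulation, while dithiothreitol limits oxidation. Fixed, clipped ends protect the places where fibres tend to tear or slip. The sarcomere length is near the optimum for human muscle, and a 0.05% oscillation amounts to less than a nanometre per half-sarcomere, far too little to cause injury.

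Even if the fast fibres fare worse than I have allowed, they are the ones I have to spare. I would have to lose about 60% of them before their expected count fell to 20, and nothing in these conditions suggests that. The scarcer slow fibres are generally the more durable, and doubling their exclusions to 20% would still leave about 25 on average. Mounting failures cannot erode either margin, because my 90 are counted after mounting.

Cooling the baths or shortening the activation would thus buy little, and it would compromise comparison with the reference data I am extending, particularly since kinetics depend strongly on temperature. I expect enough fibres of both types, with better than nine chances in ten, and I would go ahead with the 90 under the existing conditions.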